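A treatment that alters how a signal is produced or collected will seem to alter the thing being measured. Optogenetics offers an example. Blue light meant to activate a protein can also dim the cyan emission of a luminescent sensor, perhaps through its excited substrate. The resulting colour shift resembles cell signalling.

Raman microscopy offers another. An electric field reorients a liquid crystal, but also changes its refractive index and hence the focus. The collected intensity shifts by different amounts at different depths, exaggerating differences in reorientation. The mechanisms differ, but each stimulus disturbs its own measurement.

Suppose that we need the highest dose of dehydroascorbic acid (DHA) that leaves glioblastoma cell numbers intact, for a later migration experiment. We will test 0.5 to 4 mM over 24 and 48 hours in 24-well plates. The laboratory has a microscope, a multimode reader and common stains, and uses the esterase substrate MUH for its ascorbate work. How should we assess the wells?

The convenient assay relies on a cellular reaction that dosing might change, which would uncouple brightness from cell number. DHA takes the place of the light or field, and ester cleavage that of emission or focusing. Greater activity in the remaining cells, a possible but untested mechanism, would let a harmful dose pass. A shortage of cells could later be mistaken for reduced migration.

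The direction of the error is known from observation. In these cells MUH can show almost no DHA effect when sulforhodamine B (SRB), a protein stain, shows a reduction of up to half. Their agreement for ascorbate gives no protection.

Read MUH, wash twice with cold PBS, and fix the same wells in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinse, dry and stain with 0.4% SRB in 1% acetic acid. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and read absorbance at 520 minus 620 nm. Choose a dose at which SRB and parallel cell counts both remain at control levels.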